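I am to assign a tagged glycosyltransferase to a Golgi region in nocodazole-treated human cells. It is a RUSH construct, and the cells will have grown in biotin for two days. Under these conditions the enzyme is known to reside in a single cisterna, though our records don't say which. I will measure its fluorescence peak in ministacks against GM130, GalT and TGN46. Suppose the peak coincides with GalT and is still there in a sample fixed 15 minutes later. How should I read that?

A peak like this comes from the blurred light of all the tagged molecules in a ministack. If they sit together, it marks their location. If they form two unresolved pools, it can land between them, where there may be little protein.

That matters for a wave of newly released cargo. In human ministacks, such cargo can seem to stop at the trans-Golgi and yet reach the trans-Golgi network (TGN) later, possibly because the early signal averages cis and TGN pools. Labs differ on this, so if I were tracing an exit route I would chase to at least 60 minutes and check whether substantial signal passed GalT in our cells.

My enzyme, though, has had two days to settle, and it is known to occupy one cisterna. There is no second Golgi pool to pull the peak away from the protein. All I need is the position of one narrow compartment, which a peak gives fairly. A longer series or electron microscopy would not change the assignment.

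I will measure the peaks as usual and, if they coincide with GalT, record the enzyme as trans-Golgi.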